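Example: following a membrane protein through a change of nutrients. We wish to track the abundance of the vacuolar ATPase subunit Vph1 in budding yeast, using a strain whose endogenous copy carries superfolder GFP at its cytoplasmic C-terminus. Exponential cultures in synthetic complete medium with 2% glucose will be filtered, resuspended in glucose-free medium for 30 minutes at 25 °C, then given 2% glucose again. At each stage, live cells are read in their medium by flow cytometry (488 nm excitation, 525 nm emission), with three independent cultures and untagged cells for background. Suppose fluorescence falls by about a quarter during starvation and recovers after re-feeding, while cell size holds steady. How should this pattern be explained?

My first question is whether a quarter of the Vph1 could plausibly disappear in 30 minutes and then come back. It is a long-lived membrane protein, and replacing it would require synthesis, assembly, delivery to the vacuole and maturation of the fluorophore. Dilution cannot explain the fall either, because starved cells barely grow. Glucose withdrawal does release V1 from the membrane sector, but Vph1 stays put, and the cytometer collects light from the whole cell anyway.

So I ask what else changes around the tag. It faces the cytosol, and without glucose, proton pumping by Pma1 and the vacuolar ATPase declines. In acidic synthetic medium, cytosolic pH falls from a little above 7 to roughly 6 within minutes. Because the cells are read alive in that medium, they are still acidified during measurement.

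Is that enough? Superfolder GFP folds robustly, but its protonated chromophore is poorly excited at 488 nm. Taking a rough pKa of 5.5 to 6, I would expect it to lose about 20 to 45% of its brightness at pH 6, reversibly. That comfortably covers the observed fall, and subtracting untagged background would not correct it.

I would explain the pattern as reversible acid quenching of GFP, with Vph1 abundance probably unchanged. To confirm this, I would read cells from each stage after clamping their internal pH near 7.5 with buffer and ionophores, and immunoblot for full-length Vph1. I expect the dip to vanish and the band to hold steady. Recovery within minutes of re-feeding, even in cycloheximide, would also support quenching.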